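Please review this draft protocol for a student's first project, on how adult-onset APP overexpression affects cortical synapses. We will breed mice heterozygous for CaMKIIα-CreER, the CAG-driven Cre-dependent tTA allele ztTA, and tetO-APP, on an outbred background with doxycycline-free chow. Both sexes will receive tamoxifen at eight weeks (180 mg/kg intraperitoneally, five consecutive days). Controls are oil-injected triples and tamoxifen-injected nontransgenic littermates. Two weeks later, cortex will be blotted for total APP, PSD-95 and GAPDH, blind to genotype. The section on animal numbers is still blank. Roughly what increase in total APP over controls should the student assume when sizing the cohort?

A total APP band sums endogenous mouse protein from the whole cortex and transgenic protein from whichever neurons express it. An increase requires three successive events: CreER must remove the stop cassette, ztTA must make enough tTA in those adult neurons, and tTA must activate tetO-APP. The several-fold overexpression associated with a direct CaMKIIα-tTA driver therefore cannot be borrowed for this cross.

Several things could leave induced and control bands alike. Doxycycline suppression is excluded by the chow. Insufficient tamoxifen is unlikely at this high dose, and APP turns over quickly enough that two weeks should reveal robust expression. Recombination without tamoxifen could raise APP in the oil controls, but the nontransgenic littermates would expose a substantial leak.

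Weak expression after recombination is harder to dismiss. CaMKIIα determines only where the cassette is removed, while the amount of tTA depends on the CAG allele, whose output in adult cortical neurons is not established by anything in the draft. A tetO transgene left inactive through development can also become difficult to induce. For illustration, if cells supplying a fifth of cortical APP raised their output by half, the band would rise only 10%, easily lost in blot variation among outbred mice. Unchanged PSD-95 would then say almost nothing about APP overexpression. With only one pup in eight a triple when each allele comes from one heterozygous parent, that would be a slow failure for a first project.

No increase can safely be assumed, and there is a real risk that it will be close to zero. The numbers section should first specify a pilot of about four mice in each of the three groups, blotted for both human-specific and total APP. Clear tamoxifen-dependent overexpression would justify a main cohort sized on the smallest PSD-95 change of interest, whereas little or none would call for a different driver arrangement before further breeding.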